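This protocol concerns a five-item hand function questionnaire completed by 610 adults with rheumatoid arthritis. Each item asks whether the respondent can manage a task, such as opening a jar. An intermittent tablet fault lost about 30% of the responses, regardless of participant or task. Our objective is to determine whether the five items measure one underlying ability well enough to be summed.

Lost responses will stay missing while we estimate a Rasch model by marginal maximum likelihood and test it with Q1. Should software require filled cells, we will sample "yes" with probability 1/(1 + exp(difficulty − ability)). Either choice holds false rejection far closer to its nominal rate than inserting the best prediction for each participant and task.

Such predictions lack the chance variation that the model expects, and re-estimation cannot restore it. With losses this heavy, they could make a valid questionnaire fail most of the time, although the fault struck at random.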